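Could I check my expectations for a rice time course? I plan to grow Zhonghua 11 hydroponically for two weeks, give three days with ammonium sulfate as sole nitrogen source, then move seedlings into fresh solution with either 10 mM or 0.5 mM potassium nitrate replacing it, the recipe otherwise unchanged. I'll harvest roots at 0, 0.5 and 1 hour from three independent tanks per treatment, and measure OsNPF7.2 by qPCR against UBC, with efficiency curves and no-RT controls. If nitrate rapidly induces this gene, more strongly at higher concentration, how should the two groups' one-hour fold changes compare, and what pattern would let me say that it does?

Both groups get the same handling, fresh solution and loss of ammonium, so those could lift both above time zero but wouldn't by themselves separate them. What about the potassium, though? The high group also gets an extra 9.5 mM of it, against a usual background of roughly 1 mM or less, along with nearly 20 mOsm more solute. Roots can respond to ionic changes within an hour, and some NPF transporters are involved in potassium transport. A potassium or salt response would rise with dose just as a nitrate response would, and your qPCR controls can't distinguish them.

I'd add tanks transferred into 10 mM and 0.5 mM potassium chloride, with ammonium likewise removed and the same replication and harvest times.

If your hypothesis is right, the one-hour fold change should be larger at 10 mM, but that alone won't establish it. You can claim concentration-dependent nitrate induction if expression rises above the matched chloride control, and that excess is reliably greater at 10 mM than at 0.5 mM.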